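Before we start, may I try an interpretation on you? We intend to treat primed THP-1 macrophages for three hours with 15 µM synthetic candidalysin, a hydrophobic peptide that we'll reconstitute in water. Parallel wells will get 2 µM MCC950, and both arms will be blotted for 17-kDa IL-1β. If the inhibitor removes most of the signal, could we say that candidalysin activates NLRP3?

People often worry about measuring leaked precursor, but your blot distinguishes the mature cytokine.

My hesitation is over a stimulus that may not dissolve in its vehicle. An inhibitor tells you which pathway responded, without telling you whether it responded to molecules or to aggregates.

In water, candidalysin can exist mostly as microparticles, which understate its activity and probably trigger NLRP3 once ingested. You could conclude that this preparation engages NLRP3, but attributing that to dissolved peptide might be wrong. Labs have reached different answers, so test it directly.

Dissolve a second, dry portion in neat DMSO at 1 mM. Titrate it, concentrating on 1 µM and below, with every well at a tolerated 1% DMSO. Examine both preparations for particles at 200×, then repeat the one-hour MCC950 pretreatment on each, with nigericin to show that the inhibitor works. Dependence that persists without microparticles would support your claim. Dependence seen only with them suggests an artefact.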